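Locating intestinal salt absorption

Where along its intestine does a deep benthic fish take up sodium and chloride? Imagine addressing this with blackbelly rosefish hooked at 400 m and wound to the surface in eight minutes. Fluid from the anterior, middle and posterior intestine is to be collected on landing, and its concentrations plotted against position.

The eight-minute ascent precedes every sample. Afterwards, anterior Na⁺ is more than threefold that of recovered rosefish, and Na⁺ and Cl⁻ decline rearwards, a gradient undetectable after recovery. Seawater entry is likely but unverified, and absorption could also produce the decline.

Obtain resting profiles from fish held at 6°C until values settle. Then, using a non-absorbed seawater tracer, compare equally fasted fish at rest and after a tow imitating the ascent's time and warming. Extra tracer, higher Na⁺ and lower Mg²⁺ implicate capture. Do not assign uptake sites from the landing profile alone.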